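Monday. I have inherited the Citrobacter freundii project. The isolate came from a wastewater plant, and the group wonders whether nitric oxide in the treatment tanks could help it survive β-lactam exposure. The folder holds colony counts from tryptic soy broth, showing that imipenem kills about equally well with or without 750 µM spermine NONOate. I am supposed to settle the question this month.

Most people would reach for more donor, or a second pulse, and that was my instinct too. But I should change the medium first. Killing seems to require proton motive force. NO blocks terminal oxidases, yet an enteric organism in rich broth can probably keep its membrane energized through fermentation or other electron acceptors. A dose that looks useless there might spare most cells in minimal glucose.

So I'll grow and treat the isolate in both tryptic soy broth and minimal salts with 0.4% glucose, at equal density, aeration and doses. I need exponential cells, as stationary ones may hardly die.

Each medium gets untreated, donor, imipenem and combination flasks. I'll add CCCP, starting near 50 µM, with and without imipenem, to see whether draining the gradient protects this organism at all. If CCCP or donor kills alone, I'll lower it. Lethal NO can even enhance the drug's effect.

Survival is final CFU divided by starting CFU, and protection is log10(combination survival / imipenem survival). That only means something if imipenem kills well in both media.

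After about 15 minutes of NO, I'll read 1 µM DiSC3(5) in buffer, supplying amino acids to broth cells and glucose to the others. Brighter means more depolarized. Each medium needs its own untreated and depolarized references, because size matters here: a partial shift may buy little protection.

If glucose cells depolarize more and gain more protection, I'll report medium-dependent tolerance. If only CCCP protects, I'll turn to dose, donor decay and detoxification. If killing continues through deep, lasting depolarization, the mechanism probably doesn't fit.

I'm borrowing from thin evidence in E. coli and Salmonella, and the dye sees only the electrical component. Growth arrest or unequal NO exposure could also explain a difference, so I'll log growth and name the medium beside every claim.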